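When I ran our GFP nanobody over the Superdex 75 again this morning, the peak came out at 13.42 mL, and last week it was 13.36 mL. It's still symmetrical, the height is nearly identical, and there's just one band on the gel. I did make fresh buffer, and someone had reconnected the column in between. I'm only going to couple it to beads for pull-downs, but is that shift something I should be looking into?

No, a 0.06 mL shift is normal variation, especially after reconnecting the column and changing buffer. With the same symmetrical peak and a single band, go ahead and couple it.

If you're using NHS or CNBr beads, make sure the nanobody is in an amine-free buffer such as PBS or bicarbonate, because Tris and glycine compete for coupling.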